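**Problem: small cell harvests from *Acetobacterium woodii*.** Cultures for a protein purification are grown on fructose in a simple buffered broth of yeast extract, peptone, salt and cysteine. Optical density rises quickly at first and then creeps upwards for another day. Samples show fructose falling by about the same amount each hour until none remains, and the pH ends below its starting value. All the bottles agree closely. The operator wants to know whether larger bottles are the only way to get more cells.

**Likely cause.** Steady sugar use with little growth suggests a missing nutrient, and iron is the first candidate for an acetogen. Cells short of metal keep fermenting, so they still finish the sugar, acidify the broth and give matching replicates. Rich ingredients are no guarantee. Standard yeast extract, tryptone and fructose medium (YTF) leaves *Clostridium ljungdahlii* short of iron, costing over a third of its biomass and roughly doubling batch time unless 20 µM iron(II) is added. That dose rests on limited evidence from one strain, so establish your own.

**Procedure.**

1. Plot CO₂ transfer rate, or sugar consumption rate alongside OD. Carbon exhaustion gives an exponential rise and a sharp drop. A long plateau with sugar remaining points elsewhere.
2. Run a sugar-free control without carrying sugar over in the inoculum. Any early peak it shares comes from the complex ingredients.
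3. Double the yeast extract and peptone, separately and together. A later plateau suggests that they supply what is running out.
4. Add candidate nutrients singly to bottles from one preculture. Compare iron(II) sulfate and chloride at equal iron concentration to exclude the counter-ion. If no nutrient helps, test pH and product inhibition.
5. Titrate whatever works, for example with 0, 5, 10 and 20 µM iron. Fit cumulative CO₂ at plateau onset as a + b × added concentration. Cultures without a plateau give only lower bounds. The broth supplies about a/b, and the supplement needed is (expected total CO₂ − a)/b. Check the expected CO₂ in your own vessels, because acetogens may refix more in sealed bottles.
6. Confirm that the supplemented rate climbs until the fructose is gone, then remeasure harvest and batch time.

Choose the bottle size from those new values, and recheck the dose when ingredient lots or sugar concentration change.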